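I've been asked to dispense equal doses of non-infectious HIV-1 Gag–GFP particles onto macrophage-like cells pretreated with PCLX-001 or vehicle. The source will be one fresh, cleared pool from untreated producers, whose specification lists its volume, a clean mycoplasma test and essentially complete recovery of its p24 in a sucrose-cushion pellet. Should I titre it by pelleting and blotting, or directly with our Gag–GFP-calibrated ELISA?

People would first ask whether the kit reads the fusion protein properly, but it is calibrated on that protein.

My own hesitation is about letting a total represent one fraction, since anything else in the total inflates the estimate. With a myristoylation inhibitor on producer cells, this matters greatly. Supernatant p24 can roughly triple while pelleted Gag disappears, probably because unassembled Gag comes out in soluble form.

That error needs a substantial soluble share, though. In this very pool, the pellet accounts for essentially all the p24, so the total is a fair measure of particle-associated Gag. The drug goes only on the recipients, and cannot alter the stock.

I'll take the direct ELISA. I'll lyse an aliquot, read dilutions within the standard curve, and give both groups the same p24 dose from the well-mixed pool.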